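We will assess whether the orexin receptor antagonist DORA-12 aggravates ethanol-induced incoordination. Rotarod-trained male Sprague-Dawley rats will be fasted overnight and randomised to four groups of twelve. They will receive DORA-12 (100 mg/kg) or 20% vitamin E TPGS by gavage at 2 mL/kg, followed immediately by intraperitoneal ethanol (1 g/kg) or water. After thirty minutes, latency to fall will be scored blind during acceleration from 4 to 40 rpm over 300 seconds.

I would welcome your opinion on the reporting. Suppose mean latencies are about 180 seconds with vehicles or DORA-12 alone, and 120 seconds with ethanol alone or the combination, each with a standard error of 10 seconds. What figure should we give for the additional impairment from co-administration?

Report an additional impairment of 0 seconds for the combination relative to ethanol alone, with a 95% confidence interval of approximately −29 to +29 seconds. Both groups average 120 seconds, and the standard error of their difference is about 14 seconds.

Ethanol shortens latency by 60 seconds with or without DORA-12, so the factorial interaction is also 0 seconds, with a standard error of 20 and an interval of roughly ±40 seconds. A latency of 120 seconds leaves ample room to detect further deterioration.

I considered whether DORA-12 could lower blood alcohol and thereby conceal an interaction. However, intraperitoneal ethanol bypasses gastric emptying, and only a modest fraction of the dose is eliminated in thirty minutes. Clearance would have to increase dramatically, within minutes of gavage, to matter. This is unlikely and does not alter the estimate.

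Suitable wording would be: “DORA-12 produced no detectable additional impairment at these doses and this time point (difference 0 seconds, 95% CI −29 to +29).”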